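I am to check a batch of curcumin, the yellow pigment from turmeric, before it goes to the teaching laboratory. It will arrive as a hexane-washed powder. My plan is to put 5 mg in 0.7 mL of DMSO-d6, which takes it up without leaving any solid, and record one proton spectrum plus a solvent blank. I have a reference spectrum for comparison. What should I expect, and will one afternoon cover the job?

The peaks will come from whatever dissolves, so I first need to ask how much of my sample that represents. With a barely soluble pigment such as brain neuromelanin, a minor soluble compound can dominate the first extract, and I would extract the pellet three times before assigning anything. Here all the powder enters solution. A minor impurity stays minor, and I need only the normal purity checks.

I will acquire the spectrum with enough relaxation delay for integration, then use the blank to mark DMSO at 2.50 ppm and water near 3.3 ppm. I expect a strong methoxy singlet near 3.8 ppm and aromatic and vinylic signals between roughly 6 and 7.6 ppm. I will compare shifts, splittings and integrals with the reference, and check any extra lines against hexane and the related curcuminoids found in turmeric.

I will book the one afternoon and release the batch if the spectrum matches and its purity is adequate for the class.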